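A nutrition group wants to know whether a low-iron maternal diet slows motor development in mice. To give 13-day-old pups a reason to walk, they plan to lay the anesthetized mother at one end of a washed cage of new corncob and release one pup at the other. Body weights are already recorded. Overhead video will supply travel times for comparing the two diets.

The detail that matters is the new corncob, which carries no smell of home. Write each recorded time as:

Arrival time = time immobile + path length / speed while moving.

Arrival time can reflect walking ability only when the first term is small. On entirely clean bedding, however, most pups this age may freeze despite their mother's presence, probably because the surroundings are unfamiliar. Immobility then dominates, and strong and weak walkers alike run out of time.

Shrinking that term calls for a familiar floor. For a standard cage, blend 30 cc of the litter's own soiled bedding with 100 cc of clean corncob. A concentrated patch could divert pups and lengthen the path, so spread the blend evenly. Clean and dry the cage and lay a new portion for each pup, keeping the mother and waiting pups warm.

Film for five minutes, score immobility separately, treat nonarrivals as censored, and account for litter. The ratio has limited support, so first confirm that most untreated pups from several litters set off and arrive.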